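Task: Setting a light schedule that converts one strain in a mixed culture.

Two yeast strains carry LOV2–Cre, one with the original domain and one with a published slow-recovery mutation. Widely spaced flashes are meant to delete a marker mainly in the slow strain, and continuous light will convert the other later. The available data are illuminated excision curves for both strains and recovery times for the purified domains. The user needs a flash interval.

Likely trouble: The mutant may lose its marker before the first flash. Recovery mutations often compromise the dark state of a fusion, and no schedule can undo earlier excision. An interval calculated from purified domains may also fail, because the fusions can differ far less in deactivation.

First check: Grow the strains separately for the full planned duration, both lit and unlit. Expect raised mutant background until shown otherwise. Reports conflict and the evidence is slim, so this check is what tells you whether your construct is affected.

Remedy: If the mutant leaks or responds poorly, screen several replacements. For one that passes, measure the conversion ceiling, record the dark fraction, and compute induction as (light − dark)/(ceiling − dark).

Choosing the interval: Hold temperature constant and test both strains with 10-second and 60-second periods at 10–50% illumination. A true lifetime difference separates them during long gaps and fades during short ones. Choose the schedule from that measured separation. If the lifetimes differ only about twofold, expect enrichment at best, and reconsider any experiment requiring exclusive conversion.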